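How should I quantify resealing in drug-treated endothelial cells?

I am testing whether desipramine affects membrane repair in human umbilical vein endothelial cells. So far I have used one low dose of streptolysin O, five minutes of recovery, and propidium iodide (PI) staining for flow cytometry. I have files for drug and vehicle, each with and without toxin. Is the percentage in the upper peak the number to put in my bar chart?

That number captures gross failure but misses cells that nearly closed. Those take up just enough PI to nudge the lower peak to the right, while staying below the valley.

Let your no-toxin files set the boundary. For drug and vehicle separately, exclude dead cells and mark the negative peak's 99th percentile. With P percent above that mark after toxin and P₀ without it, incomplete resealing equals 100 × (P − P₀)/(100 − P₀).

You also need a harder test, because gentle injury and long recovery can conceal sluggish repair. Bind a 50–300 ng/ml series on ice, give just one to two minutes at 37 °C with calcium, and return to ice before adding PI for a fixed time. Replace the bar chart with dose curves, leaving the gate unmoved. Include calcium-free samples at a nonsaturating dose, since a drug could alter wounding itself.

Not every lab finds the same pattern. See whether your own lower peak moves in overlays, and verify any difference by microscopy on attached monolayers.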